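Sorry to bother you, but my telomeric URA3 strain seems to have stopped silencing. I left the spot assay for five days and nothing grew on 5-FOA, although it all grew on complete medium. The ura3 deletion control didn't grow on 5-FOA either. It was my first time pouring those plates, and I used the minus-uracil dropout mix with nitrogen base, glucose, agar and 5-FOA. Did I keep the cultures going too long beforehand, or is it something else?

It's almost certainly the plates, which need uracil. Cells that survive 5-FOA can't make their own, so even your ura3 deletion starved. Your cultures are unlikely to be at fault, and silencing may be fine.

Repour with the same recipe plus 50 mg/L uracil, keeping 5-FOA at 1 g/L. Filter sterilise the 5-FOA solution and add it to agar cooled to about 55°C. Leave the pH unadjusted, since selection needs acidic medium.

Spot tenfold dilutions of cultures grown without selection, include a normal URA3 strain, and read after three days at 30°C. The deletion should grow, the URA3 strain should not, and a fraction of your telomeric cells should form colonies. If only the deletion grows, then investigate silencing, starting from your frozen stock.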